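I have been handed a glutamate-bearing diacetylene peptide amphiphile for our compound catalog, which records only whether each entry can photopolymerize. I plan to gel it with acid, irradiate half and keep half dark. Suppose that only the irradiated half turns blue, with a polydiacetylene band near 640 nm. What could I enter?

Acidifying to a gel drives one step hard, and overdriven steps can yield less. In bacterial mating, surplus DNA donors can kill recipients and leave fewer edited cells. Here too, removing charge can cut polymer yield, probably by altering packing; one glutamate amphiphile does best as a liquid at pH 7.

That may well be happening in my gel. But to mislead me, it would have to hide a reaction or spoil a comparison of amounts. The catalog wants yes or no, and I am supposing a positive result. Reduced polymerization cannot create a polymer band. I will acidify and irradiate as planned, and if that band appears only after exposure, I will enter "photopolymerizes".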